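Restricted passage makes plentiful things look scarce. A tadpole's notochord, the supporting rod in its tail, takes up RNA stains well when freshly cut. Once healing seals it, staining weakens even where the RNA persists, imitating a fall in expression.

Similarly, coarse cellulose powder gives too little glucose after a standard acid treatment, probably because acid enters its dense particles slowly. Both readings mix up amount with accessibility.

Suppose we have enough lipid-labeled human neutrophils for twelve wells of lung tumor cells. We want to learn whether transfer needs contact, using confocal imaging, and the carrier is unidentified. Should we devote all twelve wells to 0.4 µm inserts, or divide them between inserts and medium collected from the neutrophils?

The first design sends everything through one selective obstacle, and repeating it repeats any shortfall.

| Case | Obstacle | Traveler | False conclusion |
|---|---|---|---|
| Tail | Healed wound | Stain | Expression fell |
| Powder | Dense packing, probably | Acid | Glucose is low |
| Insert | Pores, possibly | Large vesicles or droplets | Contact is required |

Divide the wells, because inserts can miss transfer that unfiltered conditioned medium detects. Collect medium from washed donors after about 24 hours, spin at 300 × g for five minutes, and keep floating lipid. Apply 500 µL per well, matching donor-to-recipient ratios. Signal by both routes means that some carriers are small. Signal from medium alone suggests large ones.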